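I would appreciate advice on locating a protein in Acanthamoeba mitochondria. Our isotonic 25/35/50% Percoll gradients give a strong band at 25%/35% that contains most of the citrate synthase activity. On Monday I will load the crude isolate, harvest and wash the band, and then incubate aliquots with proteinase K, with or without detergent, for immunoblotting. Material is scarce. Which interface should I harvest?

Harvest at 25%/35%, as you normally do. Band position becomes a concern when mitochondria meet protease before they enter the gradient. They can then settle at 35%/50% while remaining intact, probably because digestion releases attached light membranes. Your enzyme goes in after the band has been collected, so it cannot affect the separation, and your citrate synthase measurements already identify the right fraction.

Draw off about 2 mL, add 12 mL of isotonic buffer, and spin at 15,000 g for 10 minutes. Resuspend gently in buffer without protease inhibitors. Set up equal aliquots with no enzyme, enzyme alone, and enzyme plus detergent. After digestion, chill them, stop with PMSF, and prepare them promptly for the gel.

Probe for your protein alongside a surface marker and an intermembrane-space marker. Enzyme alone should remove the former and spare the latter. If your protein survives that treatment but disappears when detergent is present, it is probably shielded by a membrane. There is no need to spend material on an additional gradient.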